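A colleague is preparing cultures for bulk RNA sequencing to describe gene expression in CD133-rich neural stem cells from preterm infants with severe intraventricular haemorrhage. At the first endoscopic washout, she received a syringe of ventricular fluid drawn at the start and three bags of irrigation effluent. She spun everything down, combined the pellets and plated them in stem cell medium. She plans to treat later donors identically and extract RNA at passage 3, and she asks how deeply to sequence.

Change the starting material before choosing a depth. For later donors, culture the syringe drawn before irrigation by itself, and keep effluent pellets out. Effluent tends to give cultures with under half the CD133-positive share, and three passages do not close that gap. Combining pellets therefore probably adds other cells, whose transcripts will enter the bulk profile however deeply she sequences. Mark the existing culture as pooled and analyse it apart. The supporting evidence is thin, so measure CD133 before extraction, ideally alongside a separate effluent culture from each infant.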